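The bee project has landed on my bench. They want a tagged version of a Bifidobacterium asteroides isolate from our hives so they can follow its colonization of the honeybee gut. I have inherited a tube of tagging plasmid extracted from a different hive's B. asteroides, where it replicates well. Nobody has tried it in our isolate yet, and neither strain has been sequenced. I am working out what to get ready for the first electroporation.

First I need to remake the plasmid in dam⁻ dcm⁻ E. coli. I cannot count the other hive's methylation as partial protection, because members of one species can carry different restriction systems. The wrong marks can leave me with fewer transformants than bare DNA would give.

I do not know whether that happens in these bee strains, so I will keep the inherited tube for comparison. Both preparations will go into the same batch of our isolate at equal mass, three times each, beside cells without DNA. The inherited source stays only if it gives more colonies per microgram.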